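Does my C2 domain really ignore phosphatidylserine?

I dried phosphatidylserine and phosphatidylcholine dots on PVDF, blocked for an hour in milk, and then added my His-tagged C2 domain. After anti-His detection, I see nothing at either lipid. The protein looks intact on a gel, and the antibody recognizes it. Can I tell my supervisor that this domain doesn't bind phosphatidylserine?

Not yet, because that hour in milk can hide real binding. Milk proteins that arrive first may bury the lipid head groups, although this explanation is unproven. Spot a new strip and skip the separate block. Make fresh 5% skimmed milk in PBS with 0.1% Tween 20, stir in your domain at 1–5 µg/mL, and drop the dried strip straight in. Rock for 1.5 hours at room temperature, then wash and detect as before. Few proteins have been tested this way, so image a pre-blocked duplicate alongside, giving it equal time with your domain.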